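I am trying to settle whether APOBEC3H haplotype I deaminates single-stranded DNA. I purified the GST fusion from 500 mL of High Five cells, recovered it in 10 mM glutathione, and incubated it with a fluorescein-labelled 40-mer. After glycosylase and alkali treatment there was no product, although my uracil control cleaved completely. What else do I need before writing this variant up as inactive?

Hold off on that conclusion, because elution itself can leave this fusion without measurable activity. Your control only validates the detection steps.

Bind fresh lysate to glutathione beads, wash, and assay the beads right away. Combine 18 µL of 50% slurry with 2 µL of your 40-mer at 1 µM, keep it suspended for two hours at 37°C, and process the supernatant as before. Include E56A mutant beads as a negative control.

The loss has not been quantified, so run a protein-matched eluate from that batch too. Cleavage only with beads implicates elution.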